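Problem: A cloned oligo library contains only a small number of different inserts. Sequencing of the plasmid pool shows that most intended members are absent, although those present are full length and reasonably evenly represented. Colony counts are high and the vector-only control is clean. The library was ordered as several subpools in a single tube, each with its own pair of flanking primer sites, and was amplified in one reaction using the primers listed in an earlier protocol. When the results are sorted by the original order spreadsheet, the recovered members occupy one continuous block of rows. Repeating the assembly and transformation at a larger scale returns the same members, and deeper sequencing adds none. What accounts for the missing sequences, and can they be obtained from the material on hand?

Almost certainly only one subpool was amplified, because the primers from the earlier protocol match only its flanking sites. That explains the continuous block of rows and the even representation within it. The other subpools never entered the cloning, so more colonies or reads cannot reveal them, but they should still be in the original oligo tube.

To confirm, compare the primers with the flanks in the order spreadsheet. The recovered block should coincide with the rows carrying those sites. Then recover the rest:

- Go back to the original oligo stock, since the PCR product and plasmid pool effectively lack the missing members.
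- Amplify each subpool separately with its own primer pair, using a high-fidelity polymerase, about 0.1 to 1 ng of template and 12 to 18 cycles, stopping before the plateau. Include the successful pair as a positive control.
- Check product sizes and that each subpool's ends suit your assembly method.
- Clone at 100 or more colonies per design, combine in proportion to each subpool's member count, and sequence again. The existing library can supply its block.

Aliquot the stock first, as it is your only complete copy. If a subpool fails with the correct primers, try an annealing gradient, then ask the supplier whether it was included. Reordering is necessary only if it was omitted or the stock is gone.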